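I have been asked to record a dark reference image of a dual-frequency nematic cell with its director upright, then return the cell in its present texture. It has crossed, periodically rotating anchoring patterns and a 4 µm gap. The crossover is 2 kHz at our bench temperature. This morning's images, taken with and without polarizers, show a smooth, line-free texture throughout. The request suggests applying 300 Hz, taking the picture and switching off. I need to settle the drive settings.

Smooth images like these arise when the director accommodates the two surface patterns by tilting out of plane, which lets it avoid disclinations. Driving at 300 Hz, where the dielectric anisotropy is positive, increases that tilt until the bulk is nearly vertical.

Could anything unwanted come back at switch-off? That is a concern when a cell starts with a metastable disclination grid. The grid's structure can survive bulk reorientation, so I would first break it up by sweeping down through the crossover. This cell starts without lines, though, and the images without polarizers confirm it. There is no network to erase, and the suggested drive is right.

I will apply 300 Hz directly and raise the amplitude until the image between crossed polarizers stops darkening appreciably. A little light may remain because the director near the surfaces stays anchored. I will record the voltage, temperature and exposure, take the reference, and switch off. Once the cell has relaxed, I will compare it with this morning's images and hand it back.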